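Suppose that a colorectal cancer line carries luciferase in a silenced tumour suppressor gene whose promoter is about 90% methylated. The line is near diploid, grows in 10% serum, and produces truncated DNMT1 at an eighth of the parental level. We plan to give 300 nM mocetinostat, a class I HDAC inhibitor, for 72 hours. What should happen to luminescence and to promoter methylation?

Part of a protein has been removed, and only one of its outputs has been inspected. Since different activities depend on overlapping structure, that inspection cannot tell us what else has gone. In TDP43, for instance, a sweeping substitution designed to prevent droplet formation also removes residues that separately support RNA splicing, making droplets seem more necessary than they are.

The activity liable to be overrated here is methylation. DNMT1 also helps to gather HDAC1/2, EZH2 and other repressors, and a scarce fragment probably gathers too few. Anyone reasoning from the 90% figure would forecast a nearly flat signal, and then misread a rise as demethylation.

In such cells, a methylated promoter can be primed for expression. The size of the response has to be known rather than deduced: expect around tenfold induction or more, with methylation unchanged. EZH2 and EED inhibitors behave similarly, while responses in parental and UHRF1-hypomorphic cells are marginal to moderate. Because the figure varies with locus, run a dose series beside the parent and divide by each line's own vehicle signal. Confirm methylation by bisulfite sequencing, and use promoter ChIP to look for the expected gain in H3K27 acetylation.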